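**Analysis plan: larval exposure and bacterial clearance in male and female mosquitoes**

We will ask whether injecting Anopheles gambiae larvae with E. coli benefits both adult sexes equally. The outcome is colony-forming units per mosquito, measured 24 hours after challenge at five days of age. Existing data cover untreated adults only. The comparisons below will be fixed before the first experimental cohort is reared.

The primary contrast will compare larvae given live E. coli with larvae given sterile LB. A heat-killed inoculum would avoid carryover but invite a false negative, because it protects about as little as injury. With live cells, we anticipate loads roughly 60–80% lower.

Early fourth instars will receive about 34,000 tetracycline-sensitive colony-forming units in 69 nL, verified by plating. A resistant challenge strain and tetracycline plates will keep those cells out of the outcome.

Secondary contrasts will involve untreated larvae, heat-killed culture and undegradable 1 µm microspheres. If beads protect and killed cells do not, that will support a need for stimulation lasting through metamorphosis, for which evidence remains slim. If live cells and beads both fail, we will audit delivery.

We will model loads by treatment, sex and their interaction, blocking by trial, with at least three independent trials of ten adults per treatment and sex.

Should unchallenged adults retain larval bacteria or show elevated hemocyte counts, we will report transstadial immune activation rather than priming. Conclusions will not extend to survival or malaria resistance.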